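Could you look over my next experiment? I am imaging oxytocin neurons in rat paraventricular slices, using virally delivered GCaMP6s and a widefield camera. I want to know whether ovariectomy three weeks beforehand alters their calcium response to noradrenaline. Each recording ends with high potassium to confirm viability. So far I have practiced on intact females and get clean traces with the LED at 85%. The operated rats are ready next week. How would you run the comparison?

Before committing to 85%, run pilot slices from both groups through your strongest stimulus, probably the potassium, and look for saturated pixels.

In mouse arcuate kisspeptin neurons, gonadectomy can raise resting GCaMP6f fluorescence severalfold without an evident increase in protein or event frequency. Light that suits intact tissue can then overload the camera during responses. That evidence is limited, and your species, cells, indicator and interval differ, so test whether it applies.

Take a resting image of each slice at identical, nonsaturating settings and compare background-subtracted, event-free brightness, accounting for slice and rat. If one setting gives clean, unclipped responses throughout, keep it.

Otherwise, leave gain and exposure alone and use the LED to equalize baseline histograms, starting with the 90th percentile under roughly 30% of the camera's range. Measure the power so you can compare (fluorescence − offset)/(power × exposure), and check that bleaching is similar.

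Calculate responses as (F − F0)/F0, bearing in mind that a brighter resting F0 lowers the ratio. Viral expression varies, so measure indicator protein before explaining any brightness difference.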